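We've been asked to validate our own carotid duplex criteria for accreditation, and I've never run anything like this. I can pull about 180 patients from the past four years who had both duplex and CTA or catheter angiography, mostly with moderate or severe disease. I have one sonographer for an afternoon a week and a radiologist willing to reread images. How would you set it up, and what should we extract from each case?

I'd run a blinded retrospective comparison, testing your current criteria and one published alternative, such as the IAC-modified SRU criteria. Cutoffs optimised on 180 patients will look better than they are. First confirm your accreditor's requirements and whether you need ethics approval.

Include consecutive patients with studies within three months and no intervening procedure. Exclude operated or stented arteries, and analyse occlusions and near-occlusions separately. Keep both sides, since contralateral arteries supply your scarce mild disease.

Have the radiologist, blinded to duplex, record minimum and normal distal ICA diameters for NASCET stenosis, plus total lesion length, then repeat 30 cases weeks later. Have the sonographer, blinded to angiography, extract ICA PSV and EDV, distal CCA PSV, their PSV ratio, Doppler angle, plaque, shadowing and image quality. Add dates, side, age, sex, symptoms, scanner, reference modality and contralateral occlusion. Pilot ten cases first. At 15 minutes each, expect about twelve afternoons.

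Report agreement by stenosis category, plus sensitivity and specificity at 50% and 70%, with confidence intervals bootstrapped by patient because paired arteries aren't independent. Use ROC curves to see whether a different cutoff is clearly better, and confirm any change on new cases. In stenoses of 50% or more, longer lesions (from about 7 mm) can give higher velocities for the same lumen area. This may not hold in every lab, so check whether your overcalls cluster in long lesions.

State that duplex findings influenced who had angiography, which tends to inflate sensitivity and lower specificity.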